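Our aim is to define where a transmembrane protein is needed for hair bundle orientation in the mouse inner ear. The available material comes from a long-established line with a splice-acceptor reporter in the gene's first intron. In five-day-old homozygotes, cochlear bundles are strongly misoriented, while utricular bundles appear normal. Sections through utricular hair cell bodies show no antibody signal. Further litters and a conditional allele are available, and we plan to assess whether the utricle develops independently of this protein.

Most investigators would begin by scoring more utricles. That would improve precision without testing necessity, because transcripts that skip the reporter may make enough protein for the utricle even though the cochlea fails.

We will instead remove an essential early exon in the germline by breeding conditional males with Sox2-Cre females. After about five backcrosses, Cre-free carriers will be intercrossed. Forty pups should provide at least six nulls and six wild types about nine times in ten, assuming normal survival. A validated western blot must confirm protein loss.

The deciding comparison will be bundle angles in both organs across deletion, reporter and wild-type mice, matched for age and background. Heterozygotes will not be pooled with controls. We will call the utricle independent only if it remains normal in the deletion. Leakage from the reporter allele is so far unproven, so we will measure normal transcript and full-length protein.

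Finally, cell body sections can miss apical protein. We will image an endogenously tagged version through the full height of the cells, from embryonic stages onward.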